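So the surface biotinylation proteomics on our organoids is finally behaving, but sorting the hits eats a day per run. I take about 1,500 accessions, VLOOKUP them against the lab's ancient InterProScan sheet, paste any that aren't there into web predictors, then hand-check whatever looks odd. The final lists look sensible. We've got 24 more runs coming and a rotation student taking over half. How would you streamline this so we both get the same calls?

I'd replace the old sheet with one frozen, proteome-wide annotation table and a short R or Python script you both run. Download UniProt's reference proteome with signal peptide, transmembrane, GPI anchor and location fields, then add DeepTMHMM and SignalP predictions once, so every protein gets the same treatment.

Have the script join on accession, handle isoforms and protein groups consistently, and label hits as surface, secreted or matrix, intracellular, or review. Send unmatched IDs to review so that missing data never counts as a negative. Record manual decisions, with reasons, in a shared overrides file, so each oddity is judged once.

Test it against two finished runs. If it finds extra membrane proteins, check whether known receptors have helices in the old sheet, since web InterProScan around 2013 could omit them for exact UniProt matches. Then have the student process one run independently. After run 24, reprocess everything with the final overrides.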